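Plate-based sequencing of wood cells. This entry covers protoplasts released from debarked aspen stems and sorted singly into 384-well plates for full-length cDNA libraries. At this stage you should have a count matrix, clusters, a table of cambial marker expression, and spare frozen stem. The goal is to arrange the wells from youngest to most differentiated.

1. Leave the WOX4/PXY/PIN1-high wells unnamed initially. Debarking removes most initials, so these may hold differentiating rays.
2. Sequence microdissected rays, vessels and fibers. A few in situ probes cannot substitute, because rays also lie beside the cambium.
3. Assign identities where transcriptome-wide correlation and shared upregulated genes agree, since individual markers overlap between types.
4. Order wells toward those three endpoints, because starting from rays inverts their lineage.
5. Verify the ray call by checking photosynthesis genes. Experience differs between labs, and your material may behave differently.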